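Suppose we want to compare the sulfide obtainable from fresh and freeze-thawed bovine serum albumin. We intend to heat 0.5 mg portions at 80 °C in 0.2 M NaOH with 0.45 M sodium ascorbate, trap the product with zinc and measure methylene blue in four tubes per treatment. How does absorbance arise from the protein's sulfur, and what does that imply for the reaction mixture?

Omit ascorbate, use about 0.2 M trisodium phosphate and add zinc before heating. To see why, write:

Corrected absorbance ∝ protein sulfur × fraction released × fraction recovered.

Hot alkali supplies release without a reductant. In the proposed mixture, ascorbate sharply shrinks the product of the two fractions. It might reduce the first by lowering pH, or the second by interference. Which applies is unsettled, but removing it restores the product either way. Late zinc cuts the signal roughly fivefold, while phosphate gives NaOH-like yields with less scatter. We therefore heat with phosphate and zinc, without ascorbate.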